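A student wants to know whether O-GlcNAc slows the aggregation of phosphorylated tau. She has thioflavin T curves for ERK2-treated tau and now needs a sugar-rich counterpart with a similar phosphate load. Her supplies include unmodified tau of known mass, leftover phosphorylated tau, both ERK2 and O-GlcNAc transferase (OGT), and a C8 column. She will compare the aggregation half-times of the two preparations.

Which stock should she glycosylate?

She should use unmodified tau. The phosphorylated stock accepts about 1.4 times as much sugar, but C8 cannot detectably enrich it, and low occupancy could hide an aggregation effect.

How does she raise occupancy?

She fractionates the OGT product on C8, keeps fractions with high sugar counts (mass gain/203 Da), and desalts, reglycosylates and refractionates the rest. ERK2 comes last.

Will unequal phosphorylation confound the half-times?

Totals should be similar, since sugar barely hinders ERK2. She should verify them (additional mass/80 Da) and check sites near the sugar.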